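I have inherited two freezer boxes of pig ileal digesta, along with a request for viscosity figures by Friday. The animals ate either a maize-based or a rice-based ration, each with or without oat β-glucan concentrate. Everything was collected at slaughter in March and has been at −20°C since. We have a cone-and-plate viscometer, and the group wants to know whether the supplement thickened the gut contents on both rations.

My instinct is to thaw gently, spin and read. But what would I conclude if all four diets looked nearly as thin as water? I couldn't say that the supplement did nothing, because frozen storage can mask essentially its entire effect. The likely cause is clumped β-glucan that a gentle thaw fails to redissolve. I need readings with and without heat.

So I will thaw and mix each tube, hold back a little whole digesta, and centrifuge the remainder for 10 minutes at 12,000 × g. Half the supernatant gets 10 minutes at 80°C, tightly capped, followed by mixing and cooling. Half gets no heat. I will read both at 129 s⁻¹ and 20°C, choosing cones with room for a hundredfold increase or more.

Can I save time by heating only the supplemented samples? No, because heat alone about doubles a control, and I would credit that rise to the oats. My contrast is heated supplemented minus heated control, worked out separately for maize and rice, since the background ration can greatly change the answer. Both sets of readings go in the report, and a gamma model with a log link will handle the spread.

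The mechanism hasn't been demonstrated, and my checks rest on reasoning alone. I could be throwing aggregates away with the pellet, so before the main run I will try heating some whole digesta ahead of the spin. That might also release polymer that was never in solution, so higher won't automatically mean truer. Whichever order I pick, I will keep. I will also add lichenase to a cooled, previously heated aliquot, where a drop toward control would point to β-glucan.

At our next collection I can estimate recovery as stored reading divided by fresh reading, with and without heating. For Friday, I will label the figures as recoverable thickening capacity of the liquid phase. Physiological values would need fresh, unheated digesta.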